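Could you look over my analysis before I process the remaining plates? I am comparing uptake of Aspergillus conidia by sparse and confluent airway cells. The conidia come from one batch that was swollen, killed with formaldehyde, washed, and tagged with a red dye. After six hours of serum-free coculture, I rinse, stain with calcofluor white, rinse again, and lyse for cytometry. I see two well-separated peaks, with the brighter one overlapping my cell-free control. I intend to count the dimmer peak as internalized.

Your analysis is appropriate. I would be concerned with living conidia, because epithelial cells suppress their metabolism, and they can then stain poorly while still outside. Controls grown alone become a misleading reference, and internalization has to be established from confocal stacks with labeled host membranes.

Yours were fixed before the experiment. They cannot develop further in the control wells or be held back in coculture, so both sets present the same wall to the dye. Your bright peak sitting on the control fits that expectation.

I would finish the plates as follows.

1. Keep the same conidial batch, medium, and staining time throughout, and check that the cells are intact when the dye goes on.
2. Remove free calcofluor before lysis so that released conidia stay unstained.
3. Select single red particles and use the cell-free sample to place the calcofluor gate between the peaks.
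4. Calculate 100 × dim / (dim + bright) for each well.
5. Compare sparse and confluent cultures across independent repeats, expressing uptake as a share of cell-associated conidia.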